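The slimiest E. coli colony on a plate needn't have the busiest capsule genes. Apparently slime probably reflects polymer released from the cells, so a strain that keeps its capsule attached can look unimpressive while making plenty.

My other reading concerned RNA-cutting Cas13d enzymes. One passes a check for ribosomal RNA damage despite disrupting many genes, possibly because its tastes lie elsewhere. Both get mistaken for quiet because the visible sign asks for something beyond the activity itself.

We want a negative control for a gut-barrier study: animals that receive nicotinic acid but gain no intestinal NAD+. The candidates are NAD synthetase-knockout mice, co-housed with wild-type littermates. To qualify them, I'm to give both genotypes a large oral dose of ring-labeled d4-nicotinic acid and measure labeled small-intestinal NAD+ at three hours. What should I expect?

I'd be certifying inactivity from one missing sign. Label in NAD+ is my slime or ribosomal damage, and its added demand is that the ring survive the journey. Wild types should show mainly M+3, and knockouts very little. I would then approve the control and wrongly call any shared barrier effect independent of NAD+.

Analogy can't tell me how much is hidden, but in this tissue dosed knockouts reach nearly the NAD+ level of dosed wild types. Their gain is unlabeled, probably because BST1 switches the labeled base on nicotinic acid riboside for resident nicotinamide. I'll include vehicle groups for both genotypes, compare absolute unlabeled and total NAD+, and check riboside labeling for the route. If total NAD+ rises over vehicle in the knockouts, as I expect, they can't be our negative control.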